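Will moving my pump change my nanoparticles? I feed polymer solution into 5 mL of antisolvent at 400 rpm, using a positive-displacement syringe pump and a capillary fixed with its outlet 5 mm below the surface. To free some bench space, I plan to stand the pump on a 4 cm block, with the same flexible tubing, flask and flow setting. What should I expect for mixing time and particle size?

Best answer: People will warn you about the extra pressure head, but your plunger sets the flow regardless.

Raising a feed over a small stirred vessel does resemble a change that matters a great deal. Given adequate stirring, drops that fall a few centimetres can mix five to eight times sooner, rivalling a doubling of stirrer speed. They probably gain enough velocity in the air to dive into the circulating liquid.

Your feed never passes through air. It leaves a submerged outlet, at a velocity set by the flow rate and bore, and it will emerge at the same spot wherever the pump stands. There is no fall to lengthen.

Expect the same mixing time and particle size, within your normal batch variation. Put the pump on the block and run your usual method.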